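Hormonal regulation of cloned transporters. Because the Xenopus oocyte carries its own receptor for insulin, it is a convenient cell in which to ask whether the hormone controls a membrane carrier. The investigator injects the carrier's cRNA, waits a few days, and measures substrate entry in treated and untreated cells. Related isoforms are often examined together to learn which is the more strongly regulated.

The customary choice is to work in ND96 throughout, yet its 2 mM K⁺ can make a severalfold response nearly invisible and reverse the apparent standing of two isoforms. Raising K⁺ does not help. Instead, substitute NaCl for the KCl, mole for mole, and move the oocytes into this solution once expression is complete. Use it for both pretreatment, initially 30 minutes with 50 nM to 1 μM insulin, and an uptake period within the linear range. Carry ND96 in parallel, with untreated and water-injected cells in both solutions.

Express background-corrected results as stimulated/basal and as stimulated minus basal. Loss of K⁺ may lift one isoform's baseline more than another's, so equal gains can yield quite different ratios. Accept a negative only after showing that phospho-Akt rose, and only for that substrate and direction.

Carriers that need external K⁺ cannot be tested this way. For others, the result demonstrates an ability to respond, while its magnitude and the isoform order in living tissue remain open.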